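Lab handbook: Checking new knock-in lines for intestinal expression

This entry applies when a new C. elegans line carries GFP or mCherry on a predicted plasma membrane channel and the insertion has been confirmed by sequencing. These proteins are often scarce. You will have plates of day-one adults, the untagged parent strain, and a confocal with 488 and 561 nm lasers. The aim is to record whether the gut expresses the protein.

People usually mount live worms and raise the gain, but that also amplifies gut granule autofluorescence, which can hide a weak signal or pass for one. Heat removes nearly all of it and generally spares membrane-anchored tags. Treat the handling details as starting points.

1. Confirm that the protein is membrane-anchored. Soluble, peripheral, nuclear interior and mitochondrial reporters tolerate heating poorly and should be viewed alive.
2. Wash tagged and parental worms in S medium, reserving some of each alive. Exclude levamisole, because it can cause fixation artifacts.
3. Add about 1 ml of 95°C water to the drained worms, then cool promptly. Find the shortest effective time between a few seconds and a minute, to limit damage.
4. Image all four groups that day with matching settings, so intensities are comparable.
5. For parental guts, calculate (fixed − background)/(live − background). Look for a value well below one, since no standard reduction has been established.
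6. Compare the tag with live animals in granule-free areas, because brightness alone does not prove preservation. Do not call a line negative from heated worms alone.
7. Judge lumen shape in live animals, because heat rounds it.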